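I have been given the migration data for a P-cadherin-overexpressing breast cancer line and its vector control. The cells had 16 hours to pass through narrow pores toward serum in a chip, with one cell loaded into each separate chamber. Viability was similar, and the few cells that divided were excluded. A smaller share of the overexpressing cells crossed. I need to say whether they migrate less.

A hasty verdict that this is just stickiness would throw away a usable result. That worry belongs to crowded, long transwell assays, where cells with stronger cell-cell adhesion gather on the membrane and hold each other back. A faster line can then appear slower. If these were shared 24-well inserts, I would want about 2 × 10⁴ cells in each, early fixation and a dense set fixed at the same time.

Here, though, every cell had a chamber to itself. However much P-cadherin it made, it had no neighbor to hold, and excluding divisions removed the only source of pairs. There is no crowding to reduce, and a density series would add nothing to this question.

I will analyze the data in the ordinary way. For each line in each independent run, I will divide the cells that crossed by the cells scored. Then I will compare the lines across runs and give the effect with a confidence interval. If the difference holds, I will report that overexpression reduces individual migration through these pores.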